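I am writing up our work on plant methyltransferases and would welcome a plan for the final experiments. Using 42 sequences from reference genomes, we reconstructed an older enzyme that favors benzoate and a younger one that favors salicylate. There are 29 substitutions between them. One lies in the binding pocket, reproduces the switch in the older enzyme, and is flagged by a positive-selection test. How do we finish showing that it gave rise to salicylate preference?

Put your effort into establishing when that residue appeared. If the plants you sampled gained it independently, reconstruction could have fused those gains into one change on your branch. A powerful pocket residue is a plausible thing to evolve repeatedly, and it could pass your assay and selection test either way.

1. Collect every usable homolog, including those in transcriptomes. This matters most. Fill in each lineage, particularly its early-diverging species, and add close outgroups.

2. Infer a new tree and both ancestors, and list their differences afresh. Even testing all 29 current differences could miss a cause that your present list omits.

3. Trace each candidate across the tree, read its posterior probabilities at both nodes, and count its origins. Absence from early branches with presence in separate nested clades suggests convergence. Rerun the analysis on subsets of increasing size to see whether placement settles. The evidence for this error is too narrow to supply a safe sequence count, so use that stability as your guide.

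4. Look at the codons. If the replacement takes two or three nucleotide changes, search for species with intermediate residues. A long path calls for caution but does not exclude the change.

5. Assay the new ancestors, and introduce the updated candidates into the older one. If there are too many, begin within about 10 Å of the substrate, at sites where most descendants keep the new residue. Try combinations, keep modest effects in view, and confirm the best candidate in a second reconstruction. Seeing the same substrate switch again does not confirm your original mutational history.

6. Call a substitution the likely historical cause only if it both stays on the branch and produces the effect. Yours may well do so. Until then, describe it as sufficient in your reconstructed enzyme, with timing that depends on the present sample.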